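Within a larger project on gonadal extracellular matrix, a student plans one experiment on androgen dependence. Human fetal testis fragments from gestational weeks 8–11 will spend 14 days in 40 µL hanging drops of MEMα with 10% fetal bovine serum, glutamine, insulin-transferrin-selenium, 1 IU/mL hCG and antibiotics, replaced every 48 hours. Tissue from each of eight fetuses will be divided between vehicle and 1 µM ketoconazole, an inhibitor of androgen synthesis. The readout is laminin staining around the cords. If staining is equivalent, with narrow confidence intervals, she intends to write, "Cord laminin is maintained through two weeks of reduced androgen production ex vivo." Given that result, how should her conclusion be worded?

Her sentence makes two claims, that laminin held steady and that androgen production was reduced for two weeks, and we are measuring only the first. That half looks sound. Dividing each fetus's tissue between arms controls for age and donor, and narrow intervals answer the worry that eight is too few. Slow basement membrane turnover could conceal an effect on new deposition, but her word "maintained" allows for that.

For the second half we are relying on ketoconazole's reputation. It inhibits CYP17A1 convincingly in enzyme preparations and short cell incubations, where the drug is freely available and the system has little time to adapt. Half-maximal inhibition there is broadly in the submicromolar to low micromolar range, so 1 µM gives us little margin. Here we have 10% serum, which binds much of this lipophilic drug, and a tissue fragment in only 40 µL. Changing the medium every 48 hours replenishes the drug but does not remove the binding.

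We also have fourteen days of strong hCG stimulation, which supports steroidogenic enzyme expression and substrate supply. Precursors can accumulate behind a partial, reversible block and push flux through it. Testosterone could therefore fall substantially, fall briefly and recover, or barely move. We cannot tell which from this design, and unchanged laminin is exactly what we would see if the inhibition had failed. Tighter staining intervals would not help us distinguish these cases. The spent medium would, and she is already removing it at every change.

She should write, "Cord laminin staining was equivalent after 14 days with 1 µM ketoconazole or vehicle ex vivo." Inadequate suppression is a real risk, though we cannot say it will occur. Have her freeze the spent medium at each change and measure testosterone in both arms by mass spectrometry. "Reduced androgen production" belongs in the sentence only once those measurements show a sustained fall, with its size stated.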